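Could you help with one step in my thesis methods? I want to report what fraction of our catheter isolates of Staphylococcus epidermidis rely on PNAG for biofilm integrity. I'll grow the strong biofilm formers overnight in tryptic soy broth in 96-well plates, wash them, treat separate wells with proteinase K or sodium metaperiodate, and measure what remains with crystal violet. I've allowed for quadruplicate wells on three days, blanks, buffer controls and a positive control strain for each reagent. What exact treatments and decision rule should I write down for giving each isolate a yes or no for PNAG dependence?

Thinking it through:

Your replication and blanks cover plate noise and washing losses. My concern is whether the reagents can answer the question.

Does loss after periodate identify PNAG? No. Periodate attacks neighbouring hydroxyl groups in many sugars, including those on teichoic acids, and it can oxidise proteins too.

Could a PNAG-dependent biofilm survive it? I think so. PNAG has susceptible hydroxyls, but oxidation opens the sugar rings without directly cutting the chain. The oxidised matrix may stay attached and still take up crystal violet, though some labs see this and others do not. A control strain shows that the reagent works on that strain's matrix, which may differ from your isolates'.

Can proteinase K break the tie? No. A biofilm can need both protein and PNAG, and protease resistance does not identify a polymer. I am fairly confident that this pair risks misclassifying isolates. I would replace periodate with dispersin B, which hydrolyses the PNAG backbone.

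What would I write down? Treat washed biofilms with 200 µL of dispersin B at 50 µg/mL in phosphate-buffered saline for two hours at 37 °C, alongside buffer alone. Include a known PNAG-dependent strain and an ica-negative biofilm former. For descriptive purposes only, treat separate wells with proteinase K at 100 µg/mL in 20 mM Tris, pH 7.5, with 100 mM NaCl, for the same time and at the same temperature. Wash, stain with 0.1% crystal violet for 15 minutes, rinse, dissolve in 30% acetic acid and read at 595 nm within the linear range.

Score an isolate yes if dispersin B lowers mean blank-corrected staining by at least 50% against its buffer control on at least two of three days. Otherwise score it no, whatever proteinase K does. That cutoff is a practical choice, so fix it beforehand and report the fraction as PNAG-dependent in tryptic soy broth.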